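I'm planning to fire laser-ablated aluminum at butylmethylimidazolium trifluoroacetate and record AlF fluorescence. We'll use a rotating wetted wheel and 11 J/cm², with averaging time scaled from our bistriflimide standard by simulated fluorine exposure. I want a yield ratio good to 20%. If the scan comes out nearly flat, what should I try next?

First revisit the forecast, because it was calibrated on a different compound. Predictors tend to find their home territory everywhere. Software trained on eye and chick membrane vessels can trace one broad skin vessel as a mesh of small ones, possibly because the width is unfamiliar.

Your scaling treats trifluoroacetate as bistriflimide with a different amount of fluorine showing. I suspect that it could overpredict, so that you would mistake weak production for none, though I have no figure for your anion.

With aluminum, changing anions can outweigh exposure tenfold or more. Triflate yields just 0.07–0.10 of bistriflimide's AlF despite sharing its CF₃ groups, whereas much less exposed tetrafluoroborate keeps pace. Raise the fluence to about 42 J/cm² for both liquids, alternate them, and integrate over probe delay, stopping before wall-scattered AlF returns. Reset your averaging from that measured ratio. If the yield stays low, confirm it with independently sourced liquid checked by proton and fluorine NMR.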